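A preparation becomes unrepresentative when the property that decides what is kept also varies within the target.

Attachment is one such property. Wound fluid filtered with urea alone yields a deceptively sparse set of peptides, probably because they stick to large proteins or to the filter. Adding a suitable surfactant or acid before filtration gives a richer set.

Position is another. Crabs store a molting hormone in small, easily torn parts of their pericardial organs. Dissection can lose those parts and mimic hormone release, while a control peptide spread throughout the organ suggests that recovery was fine.

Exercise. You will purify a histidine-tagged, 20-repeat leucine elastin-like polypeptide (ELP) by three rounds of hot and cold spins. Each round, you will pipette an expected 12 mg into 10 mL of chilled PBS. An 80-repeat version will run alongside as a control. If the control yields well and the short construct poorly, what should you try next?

Solution. Each round keeps material according to whether it dissolves, so any target that remains clumped is repeatedly discarded. The cold pellet corresponds to the filter's retained material. The long ELP resembles the crab's control peptide, because it can survive a step that removes the target. Its good yield might persuade you that purification works and expression has failed. As with wound fluid, act before the separation, although the treatment here is different.

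Short, hydrophobic ELPs can remain aggregated far below their assembly temperature even when long ones dissolve, perhaps because they pack tightly. Findings differ among labs, so confirm the loss by running the cold pellet on a gel. If product is there, use metal-affinity purification after lysis in 8 M urea to get down to one cycle. Keep the warm period brief and chill the pellet immediately. Resuspend in over 30 mL to stay below 0.4 mg/mL, then bath sonicate on ice, initially for 30 minutes, before spinning cold.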